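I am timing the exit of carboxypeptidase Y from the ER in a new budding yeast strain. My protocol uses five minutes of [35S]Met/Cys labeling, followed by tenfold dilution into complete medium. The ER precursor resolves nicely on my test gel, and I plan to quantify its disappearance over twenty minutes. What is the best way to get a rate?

Normally you would divide each precursor band by the time-zero band, but this underestimates the rate if labeling outlasts dilution. That happens in some trypanosome lines, and whether your yeast does it needs testing.

Compare chases with and without cycloheximide, summing all forms of the enzyme at 0, 5, 10, 20 and 30 minutes. If the untreated total climbs, include the lowest dose that prevents this in the chase medium beforehand, and compare later decay for drug effects. If it is steady, omit the drug. Then fit the precursor fraction to exp(−kt).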